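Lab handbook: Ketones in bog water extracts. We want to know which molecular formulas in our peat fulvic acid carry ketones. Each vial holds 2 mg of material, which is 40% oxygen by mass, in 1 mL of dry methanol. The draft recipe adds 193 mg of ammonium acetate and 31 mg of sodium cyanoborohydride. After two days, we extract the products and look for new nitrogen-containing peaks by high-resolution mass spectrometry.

These amounts equal 50 and 10 equivalents per sample oxygen, enough to roughly halve labeling relative to a moderate dose.

1. Start with 39 mg of acetate and 6.3 mg of cyanoborohydride (10/2 equivalents), because labeling peaks at an intermediate dose.
2. Run fivefold lower and higher doses and reagent-free controls, because this unexplained behavior is documented for just one material.
3. Keep the dose giving both the highest nitrogen-containing signal share and the most extracted nitrogen, since their agreement argues against ionization artifacts.
4. For more conversion, extend stirring to a week, accepting lower carbon recovery.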